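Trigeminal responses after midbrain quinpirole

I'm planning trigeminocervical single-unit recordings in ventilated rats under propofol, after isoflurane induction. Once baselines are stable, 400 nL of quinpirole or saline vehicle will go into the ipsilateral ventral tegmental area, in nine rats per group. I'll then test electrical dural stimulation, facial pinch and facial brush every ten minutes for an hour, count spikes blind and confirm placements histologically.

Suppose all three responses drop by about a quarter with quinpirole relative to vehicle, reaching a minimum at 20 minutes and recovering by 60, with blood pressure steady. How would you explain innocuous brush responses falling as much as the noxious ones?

Units responding to brush, pinch and dural stimulation are wide-dynamic-range neurons, so all three inputs converge on one cell. Lowering its gain, through postsynaptic inhibition or withdrawal of descending facilitation, would shrink every response by a similar fraction. Could 400 nL of fluid cause that general depression by disturbing the midbrain? The saline rats receive the same cannula and volume, and your drop is measured against them, so that cannot explain it. Steady blood pressure and recovery also favour a reversible neural drug effect.

I would propose that D2-like receptor activation in the ventral tegmental area reduces trigeminocervical responsiveness, probably through brainstem relays, without selectivity for noxious input.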